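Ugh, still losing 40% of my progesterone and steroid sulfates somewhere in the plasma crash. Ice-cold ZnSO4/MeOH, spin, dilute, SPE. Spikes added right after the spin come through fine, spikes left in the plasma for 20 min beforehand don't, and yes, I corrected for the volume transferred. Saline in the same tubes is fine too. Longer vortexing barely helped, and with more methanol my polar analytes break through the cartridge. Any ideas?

They're most likely going down with the protein pellet. Given 20 minutes, progesterone and the sulfates bind plasma proteins, especially albumin, and a fast, cold zinc crash can trap them. Your controls largely clear the SPE and tubes, and vortexing won't do much once the clumps form.

I'd digest the proteins first, which should free bound steroids without extra methanol. Per 250 µL of plasma, add 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2. Shake for 15 minutes at 37 °C, then crash and dilute as usual. The gain may vary, so compare raw areas from digested and undigested aliquots, with an enzyme blank.

To confirm the cause, break up a pellet from your current method in methanol, sonicate, spin, and process that extract separately. If the missing material turns up, you could also pool a pellet wash with the supernatant and evaporate the methanol.

If recovery stays low, drop the zinc and add the plasma gradually to three or four volumes of room-temperature methanol or acetonitrile while mixing. Shake for ten minutes and spin. To avoid breakthrough, evaporate most of the solvent, then dilute to about 5% organic before loading.

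As a last resort, skip the crash. Dilute the plasma at least fourfold with 1% formic acid to loosen binding and load it slowly onto polymeric SPE, checking sulfate recovery in particular. Acid doesn't always help recovery, and leftover protein can foul your column.

Whichever you use, equilibrate the internal standards with the plasma for 20 to 30 minutes first. Added in the crash solvent, they can escape this loss and leave your results low.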